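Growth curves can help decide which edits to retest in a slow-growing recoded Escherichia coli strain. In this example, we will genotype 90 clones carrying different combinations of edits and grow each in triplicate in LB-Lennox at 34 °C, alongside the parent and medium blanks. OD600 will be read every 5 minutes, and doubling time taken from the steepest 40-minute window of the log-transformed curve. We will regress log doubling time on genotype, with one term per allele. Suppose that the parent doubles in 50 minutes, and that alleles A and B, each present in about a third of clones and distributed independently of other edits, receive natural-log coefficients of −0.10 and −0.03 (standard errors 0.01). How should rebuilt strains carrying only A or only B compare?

Exponentiating each coefficient gives the factor by which that allele changes doubling time: about 0.905 for A and 0.970 for B. Because the alleles are distributed independently of other edits, neither should be borrowing credit from a companion mutation.

The log model assumes that effects multiply, so it is worth asking what would change if they actually added. Together, A and B would give 0.878 of the parental doubling time under multiplication and 0.875 under addition. That gap is about 0.14 minutes, well below the roughly half-minute standard error on each prediction, and cannot alter either allele's sign or rank. The coefficients themselves differ by about five standard errors of their difference, so the ordering is well supported, although B's small benefit will take more replicates to confirm.

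The A-only strain should therefore double in about 45.2 minutes and the B-only strain in about 48.5 minutes, each give or take roughly a minute. Both should outgrow the 50-minute parent, with A saving about three times as much time as B.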